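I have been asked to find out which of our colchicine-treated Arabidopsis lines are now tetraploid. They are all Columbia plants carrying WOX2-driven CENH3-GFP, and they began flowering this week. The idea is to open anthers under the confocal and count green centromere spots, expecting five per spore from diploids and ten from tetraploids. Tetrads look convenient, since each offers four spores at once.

Tetrads won't work, though. Meiocytes, tetrads and young spores typically have a green autofluorescent dot, transgene or not, which lasts until the mid-uninucleate stage. WOX2 labeling starts later still, so I could score "one" whatever the ploidy. I need late uninucleate microspores: enlarged, vacuolate and labeled, with one nucleus that is still decondensed. I'll count through whole-nucleus z-stacks and skip cells with mitotic doublets. Other labs have had mixed results, so first I'll image reporter and nontransgenic bud series at identical settings, to see where the false dot ends and real labeling begins.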